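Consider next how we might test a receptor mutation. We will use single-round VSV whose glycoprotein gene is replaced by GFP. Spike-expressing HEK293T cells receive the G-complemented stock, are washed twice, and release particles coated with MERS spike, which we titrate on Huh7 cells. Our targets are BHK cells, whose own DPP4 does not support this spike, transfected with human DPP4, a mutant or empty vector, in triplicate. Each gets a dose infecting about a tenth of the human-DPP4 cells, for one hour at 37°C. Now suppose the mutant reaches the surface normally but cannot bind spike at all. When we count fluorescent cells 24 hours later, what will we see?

We will see very few green cells in the mutant wells, about as many as with empty vector, while roughly a tenth of the human-DPP4 cells will fluoresce.

The particles need spike to bind a receptor before they can fuse and deliver their genome. Hamster DPP4 cannot serve, and a mutant that binds no spike adds no route of entry, however well it reaches the surface. Because the genome encodes no glycoprotein, infected cells cannot spread the infection, so our count reflects the initial entry events.

We might wonder whether leftover G-coated virus could light up the mutant wells, since it enters BHK cells without DPP4. To hide the difference, it would have to rival the spike-coated particles in infectious titre. Two washes remove most of the input, and we then dilute the harvest to a low dose, so carryover should contribute only a small background. That background also falls equally on the mutant and empty-vector wells, so it cannot make the mutant look like a working receptor. Nonspecific uptake adds little, because an engulfed particle must still fuse and express its genome to turn a cell green.

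Across the triplicates, then, we expect a clear signal with human DPP4 and the mutant at the empty-vector baseline, showing that it does not support spike-mediated entry.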